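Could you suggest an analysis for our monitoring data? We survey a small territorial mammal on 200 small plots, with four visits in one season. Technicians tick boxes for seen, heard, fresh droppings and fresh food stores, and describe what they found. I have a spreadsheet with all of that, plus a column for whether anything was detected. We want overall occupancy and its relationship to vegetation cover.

Work from the individual signs. Your summary column treats everything as true, yet old droppings can look fresh and a neighbor's call can seem to come from inside. Even a few percent error per sign accumulates over visits, tending to raise occupancy and blur habitat relationships.

1. Write fixed rules that label each observation ambiguous or unambiguous. Judge the evidence itself, because direct signs can mislead and indirect ones can be decisive. In pikas, for example, calls and loose pellets leave doubt, whereas fresh pellets bound by mucus confirm current use.

2. Keep a 0/1 entry per sign, plot and visit, with its label.

3. Let occupancy z be Bernoulli(ψ), with logit(ψ) = a + b·cover. Sign s is recorded with probability p_s on occupied plots and f_s on empty ones. Allowing these false detections is the change that matters most.

4. Set f to zero for unambiguous observations. The plots they confirm anchor the estimation of both rates.

5. Fit by MCMC and check each sign's predictive fit. If confirmations are scarce, f may be poorly determined, so simplify and try different priors.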